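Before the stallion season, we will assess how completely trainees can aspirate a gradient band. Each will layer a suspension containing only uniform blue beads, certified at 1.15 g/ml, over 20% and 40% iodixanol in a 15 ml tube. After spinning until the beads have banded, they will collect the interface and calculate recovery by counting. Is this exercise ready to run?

The score treats everything in one band as the same material. That can mislead when different things share a position, as when glycine in mouse spinal cord probably supplies most of a spectral peak credited to myo-inositol. With stallion semen, this very interface would hold dead and DNA-fragmented sperm alongside intact ones, because all float on 40%. Selecting good sperm requires loading at 30% between the two layers and taking the 20%/30% boundary.

Such confusion needs a second population, however, and these tubes receive just one kind of bead. Its density lies between those of 20% iodixanol (1.110 g/ml) and 40% (1.215 g/ml), so it will settle where intended, with nothing else to inflate the count. Run the two-layer exercise as written, and divide beads recovered by beads loaded.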